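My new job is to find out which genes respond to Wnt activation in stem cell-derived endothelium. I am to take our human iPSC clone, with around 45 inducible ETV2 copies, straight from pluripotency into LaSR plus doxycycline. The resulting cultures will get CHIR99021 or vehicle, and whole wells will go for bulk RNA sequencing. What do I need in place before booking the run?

What catches my eye is LaSR with no sort before lysis. In a high-copy clone induced this way, only about a third of the cells may be endothelial. Other cells can respond to Wnt too, so my gene list could largely describe them. More replicates won't fix that.

Bare DMEM/F12 gives upwards of nine endothelial cells in ten, and insulin alone pulls that down. The benefit isn't consistent from lab to lab, so I need to see it in our clone.

I'll seed Matrigel wells at 200,000 cells/cm², aiming for near confluence next morning. They will get three days of 1 µg/mL doxycycline in LaSR, bare DMEM/F12 or DMEM/F12 plus insulin. Then I'll record the CD31+CD144+ percentage and count per starting cell.

I should expect losses. Replating on collagen IV in hECSR (human endothelial serum-free medium with 2% B-27 and 20 ng/mL FGF2) will rebuild numbers before treatment.

If the bare medium is cleaner and leaves enough cells for RNA, I'll sequence from that. If not, I'll stay with LaSR and sort out any sizable contaminating population first.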